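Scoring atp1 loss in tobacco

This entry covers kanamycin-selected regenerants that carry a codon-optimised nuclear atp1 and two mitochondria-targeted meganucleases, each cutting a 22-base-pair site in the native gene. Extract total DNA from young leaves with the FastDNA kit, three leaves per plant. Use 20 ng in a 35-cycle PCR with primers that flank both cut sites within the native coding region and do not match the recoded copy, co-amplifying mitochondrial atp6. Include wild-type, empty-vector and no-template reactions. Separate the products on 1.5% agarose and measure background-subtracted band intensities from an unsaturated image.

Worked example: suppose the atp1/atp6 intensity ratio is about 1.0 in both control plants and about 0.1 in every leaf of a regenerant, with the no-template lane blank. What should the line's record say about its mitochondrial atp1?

PCR on total DNA amplifies any template matching the primers, whichever compartment it comes from. These primers exclude the recoded gene, but plant nuclei commonly carry old mitochondrial fragments, which mitochondria-targeted nucleases would leave uncut.

Could such a fragment give this band? A nuclear copy might be roughly tens to hundreds of times scarcer than the mitochondrial gene, but 35 cycles can bring the abundant product to plateau while the rare one catches up. A ratio of 0.1 therefore fits either complete mitochondrial loss or some surviving copies. Agreement among leaves does not distinguish these, and the blank lane only argues against reagent contamination.

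Record the line as "native atp1 strongly depleted; residual signal of undetermined origin; complete loss unconfirmed." Do not enter "10% remaining" or "heteroplasmic."

To resolve it, sequence the residual band for differences from mitochondrial atp1, and compare total DNA with purified mitochondrial DNA by qPCR. Signal that enriches alongside atp6 indicates surviving mitochondrial copies, whereas signal that tracks a nuclear marker supports a nuclear fragment and mitochondrial loss.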